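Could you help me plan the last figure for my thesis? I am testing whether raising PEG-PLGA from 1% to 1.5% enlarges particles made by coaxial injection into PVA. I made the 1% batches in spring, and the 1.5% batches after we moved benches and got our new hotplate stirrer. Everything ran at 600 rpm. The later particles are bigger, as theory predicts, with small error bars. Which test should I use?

Particles made on different stirrer models at the same rpm can differ in mean diameter by something like a third. No test can separate that from concentration in your present data. Small error bars, agreement with theory and inverse-speed estimates all leave it possible. Make three fresh 1% batches on the new stirrer, using the same vessel, bar and needle. Compare their log batch means with the 1.5% group by t-test. Comparing them with spring's batches also checks the hardware shift, which is too poorly documented to guess. Without repeats, disclose both changes.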